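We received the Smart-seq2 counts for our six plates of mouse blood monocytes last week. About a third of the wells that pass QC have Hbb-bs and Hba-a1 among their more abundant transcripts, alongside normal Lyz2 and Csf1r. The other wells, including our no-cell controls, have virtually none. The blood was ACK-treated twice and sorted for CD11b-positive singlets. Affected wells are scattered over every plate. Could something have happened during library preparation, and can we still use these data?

My best bet is that red cells or reticulocytes entered those wells with the monocytes, and the data are very likely usable. This can affect a large minority of wells from mouse blood even after two lyses, so a third is not surprising. Contamination during library preparation should also reach the no-cell controls, or follow rows, columns or plates. Reticulocytes are rich in globin RNA and relatively resistant to ACK, and one stuck to a monocyte can pass a singlet gate. A free one can also share the droplet unnoticed if it falls below the sorter's threshold. Monocytes that have engulfed red cell material are a less likely explanation.

Look for Alas2, Bpgm, Snca and Fech in the affected wells, which would support reticulocyte RNA. If you have index data, compare scatter and pulse width between the groups. Higher Hmox1, Spic and Slc40a1 would hint at engulfment, but a cytospin of freshly sorted cells is the most direct way to see whether red cells are inside or outside.

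For the analysis, record each well's globin fraction and score it by averaging log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. If a histogram shows separate peaks, cut at the valleys to make tiers, and otherwise keep the continuous score. Then remove the globins and other erythroid genes before renormalising and choosing variable genes. Repeat QC on the remaining counts and recluster. If affected cells mix with the others within the Ly6c2-high and Ly6c2-low populations, keep them. Include the tier or score as a covariate when testing expression or genes detected, since globin consumes reads and can distort both. Check that affected cells are balanced across animals and experimental groups, and confirm your main result in the clean two thirds alone. If they still cluster separately, use that clean subset.

Next time, pilot Ter119 in a dump channel, gate singlets on both forward and side scatter, and sort a dilute sample slowly in single-cell mode. Keep the threshold low enough for the sorter to see red cells, and use cold buffer with 2 mM EDTA to reduce sticking. I would skip a third ACK treatment, which stresses the monocytes. Gating on CD45 or a DNA dye alone won't help either, because a monocyte carrying a red cell is still positive.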